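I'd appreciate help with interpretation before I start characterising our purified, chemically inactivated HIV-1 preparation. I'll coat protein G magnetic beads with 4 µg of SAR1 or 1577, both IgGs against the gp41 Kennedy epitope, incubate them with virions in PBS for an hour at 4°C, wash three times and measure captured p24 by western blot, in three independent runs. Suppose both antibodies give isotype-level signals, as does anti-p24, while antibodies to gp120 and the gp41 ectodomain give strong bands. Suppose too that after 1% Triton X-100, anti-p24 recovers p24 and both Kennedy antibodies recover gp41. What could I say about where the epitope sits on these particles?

Your argument rests on comparing intact with lysed particles, so it is worth asking what else differs between them. One possibility is that the Kennedy antibodies bind intact virions but let go during washing, since they must hold a whole particle with few spikes. To explain your result, though, both would have to lose essentially everything. Both retain solubilised gp41 through a bead pull-down, the other envelope antibodies retain whole virions, and a densely coated bead favours multivalent binding and rebinding. With the same washes throughout, this is unlikely.

Triton also does more than open the membrane: it strips lipid from gp41 and can loosen its conformation. An external epitope pressed against the bilayer or sheltered under the spike could therefore be unmasked too, and that effect would not cancel between conditions. Your gp41 ectodomain control shows that bead-bound antibody can reach beneath gp120, particularly if its epitope is near the membrane. Complete masking from both Kennedy antibodies is thus a less economical explanation than an internal location, although capture alone cannot exclude it.

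Chemical inactivation could have damaged the epitope or the particles, but your controls address both. Recovery of gp41 from the same preparation shows that the epitope survives, while anti-p24 working only after lysis shows that little capsid is accessible beforehand. The strong envelope captures confirm that Env and p24 are on the same particles.

You could say that the Kennedy epitope is present but not detectably accessible to antibody on intact particles, and becomes accessible on membrane disruption, just as p24 does. That supports the conventional placement inside the viral envelope, with the gp41 cytoplasmic tail. Keep the claim to this inactivated preparation under these binding conditions, since it does not address exposure on cells, transient exposure during fusion, or a minority below the blot's detection limit.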